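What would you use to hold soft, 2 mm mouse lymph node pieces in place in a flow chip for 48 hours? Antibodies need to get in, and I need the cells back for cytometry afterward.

I'd embed them in 0.5% agarose, which limits lymphocyte washout while letting antibodies in. Collagen sponges lose more cells and give poorer viability. This suits human nodes, so check retention and viability with mouse tissue in your chip.

- Cut a silicone spacer with shallow wells about 3 mm wide. Just cover each piece with low-melting agarose at 37 to 40°C and let it set.
- Prewet the circuit with serum-containing medium to limit trapped air and sticking, and fit a bubble trap upstream.
- Start around 2 to 5 µL/min, leaving room for medium to pass around the tissue.
- At harvest, tease off the gel, rinse the well into the sample, then press it through a 70 µm strainer. Digest with collagenase and DNase if you need dendritic or stromal cells. Count the effluent too, since lymphocytes leave cut surfaces.

If you can, halve the pieces to 1 mm or less and face the cut side toward the flow. At 2 mm, the center is likely to become hypoxic, and the capsule slows antibody entry. Sectioning a spare piece after perfusing a fluorescent antibody will show how far it gets.

If the gel shifts, cover it with roughly 100 µm nylon mesh without squashing the tissue, or use a thin layer of 1 to 2% agarose, which slows antibody delivery somewhat but peels away. Mesh alone leaves no gel to remove but won't retain lymphocytes. Collagen is better if you want to watch cells migrate out, though recovery then needs digestion.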